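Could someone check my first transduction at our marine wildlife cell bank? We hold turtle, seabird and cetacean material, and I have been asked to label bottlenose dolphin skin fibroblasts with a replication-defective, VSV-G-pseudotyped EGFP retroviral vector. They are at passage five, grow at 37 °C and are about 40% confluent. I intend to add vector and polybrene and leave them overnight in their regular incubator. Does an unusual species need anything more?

Your plan is fine. The extra step you might need elsewhere in that collection applies to cells grown cool, such as sea turtle fibroblasts kept near 26 °C. Mammalian retroviral vectors perform poorly there, so those cultures are moved to 37 °C for the infection and then moved back. Your dolphin cells already live at 37 °C, which means that their regular incubator suits the vector too.

Go ahead at biosafety level 2. For a six-well plate, a conventional starting inoculum is 2 mL per well, made from equal volumes of filtered supernatant and complete medium, with polybrene at 4–8 µg/mL. Leave it on for about 16 hours in humidified 5% CO₂, then feed with fresh medium. Look for EGFP after about three days, and look again a few days later if growth is slow.

Include an untreated well to set background fluorescence and a polybrene-only well, since primary cells vary in their sensitivity to it. You have no reason to add a temperature shift or a temperature pilot.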